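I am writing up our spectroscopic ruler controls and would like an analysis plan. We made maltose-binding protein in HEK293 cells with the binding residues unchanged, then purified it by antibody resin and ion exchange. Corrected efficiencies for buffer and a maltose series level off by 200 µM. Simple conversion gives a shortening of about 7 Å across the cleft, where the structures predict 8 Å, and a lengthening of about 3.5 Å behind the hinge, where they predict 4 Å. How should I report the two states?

Your two pairs move in opposite directions, saturate, and cover nearly the whole predicted distance. That establishes that this preparation starts open.

It matters because mammalian cells can yield wild-type-pocket MBP that is already shut, presumably on an endogenous ligand that purification fails to remove. Such material reads closed at both pairs and does not respond to maltose, and the remedy is W340A with about 10 mM maltose. Yours switches, so it needs no mutation.

1. Assign the buffer readings to the open structure and the plateau readings to the closed structure. With a Kd near 2 µM, 200 µM gives 99% occupancy from [L]/(Kd + [L]).
2. Report the efficiencies and the distances from r = R₀(1/E − 1)^(1/6) beside the crystal β-carbon distances.
3. Treat the slight shortfall as consistent with distance heterogeneity, which compresses apparent changes. To allow for it, average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for its mean.
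4. State that the width is assumed, using 8 Å at half maximum and checking 6–9 Å.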